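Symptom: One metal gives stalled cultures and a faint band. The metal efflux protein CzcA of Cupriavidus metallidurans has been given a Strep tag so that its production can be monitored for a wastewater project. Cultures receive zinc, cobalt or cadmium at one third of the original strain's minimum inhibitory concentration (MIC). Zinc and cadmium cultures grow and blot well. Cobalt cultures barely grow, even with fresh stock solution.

A band reflects both the signal to make a protein and the cell's ability to keep making it. When exposure overwhelms resistance, synthesis falls and even a good inducer looks weak. A tag can reduce protection against one substrate while sparing similar ones, so healthy zinc cultures do not establish that the cobalt dose is tolerable.

Check: Grow the original, tagged and czcA deletion strains in parallel with each metal. Use twofold steps spanning the deletion's MIC to double the original's. Calculate original MIC/tagged MIC for the tag's cost and tagged MIC/deletion MIC for the protection left. Repeat any single-step difference.

Fix: If ample protection remains for every metal, keep the strain and report each cost. Run a separate dose series beneath each of its own MICs, extending to around one percent, and choose exposures using growth curves and blots together. Rebuild the construct if any MIC lies near the deletion's.

Limit: A weakened pump may shift the induction curve. If the native dose response matters, measure transcripts in the untagged strain.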